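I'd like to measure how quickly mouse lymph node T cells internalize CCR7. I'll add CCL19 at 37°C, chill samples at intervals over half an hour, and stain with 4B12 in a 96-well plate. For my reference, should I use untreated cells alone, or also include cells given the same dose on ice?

Your treatment binds the thing you're counting, and a covered target disappears from an assay just as a departed one does. Fixation can similarly hide nitric oxide synthase in neurons, probably by masking antibody sites. Against untreated cells alone, you could overestimate internalization.

Include the cold-loaded cells, in which uptake is largely halted. CCL19 can hide CCR7 from 4B12 at the surface, and since labs' findings are mixed, those cells are your check. Split every sample before staining. Give one aliquot a mock wash and the other ice-cold 0.2 M acetic acid with 0.5 M NaCl, then neutralize promptly and wash twice. Try 15–60 seconds, choosing the shortest exposure that restores the cold-loaded cells without harming untreated ones. Calculate receptor loss from the stripped series.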